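When does a measurement stop describing the event you care about? Dog stem cells making blood yield progenitors around day seven, but these can disappear by day nine, even as other cells accumulate. Nobody knows whether species or protocol sets that early window.

In pregnant rats, a standard clip on the aorta almost abolishes downstream flow at first. Deficits measured days later are milder, probably through compensation. These cases share a pattern, in which a late observation understates an early state.

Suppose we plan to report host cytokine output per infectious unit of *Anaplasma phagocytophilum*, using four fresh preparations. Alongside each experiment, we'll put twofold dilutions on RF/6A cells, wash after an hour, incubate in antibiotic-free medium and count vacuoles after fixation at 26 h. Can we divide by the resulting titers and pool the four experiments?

The denominator comes from one delayed observation. If the counted objects turn over beforehand, it will be too small, and anything divided by it too large.

| Case | Early state | Later change |
|---|---|---|
| Dog cells | Progenitors present | Progenitors vanish |
| Rat | Severe restriction | Probable compensation |
| Titration | One vacuole per infectious unit | Vacuoles empty |

Release begins at about 18 h, removing primary vacuoles and seeding secondary ones. Titers at 26 h are about fourfold low, which would exaggerate output per unit. Pooling won't cancel this, and the figure is too rough for correction.

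Whereas the other cases need earlier measurement, here you can preserve the early state. Add chloramphenicol to 105 µM at 16 h, on the titration plates only, and leave it until fixation at 24–26 h. Confirm that counts halve with each dilution, then normalise each experiment to its own titer before pooling.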